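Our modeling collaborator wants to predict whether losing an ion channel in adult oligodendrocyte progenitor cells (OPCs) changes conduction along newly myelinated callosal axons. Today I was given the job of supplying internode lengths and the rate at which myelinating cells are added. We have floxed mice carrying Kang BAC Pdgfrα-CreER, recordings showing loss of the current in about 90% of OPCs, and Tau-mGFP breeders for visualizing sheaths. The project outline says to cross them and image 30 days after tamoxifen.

Every length I hand over must come from a sheath made by a new oligodendrocyte, and the proposed cross may make those unrecognizable. Although Kang is specific with Rosa26-YFP, with Tau-mGFP it can fill cortex and callosum with GFP at both one week and one month. Cutting tamoxifen to one dose is unlikely to rescue it. The model would then rest on green segments of unknown origin.

My main decision is to obtain the less efficient Rivers Pdgfrα-CreERT2 line for tracing. I will check the stock's origin, since the names are so alike.

The evidence against the original cross is slim, and neuronal recombination is only a possible explanation. I will judge the replacement directly by staining for GFP and PDGFRα at days 7 and 30, with vehicle-treated and Cre-negative animals. Cohorts can wait until I see separate lineage cells.

Next comes scoring. I cannot count every green cell as an oligodendrocyte, because some OPCs will be labeled too. PDGFRα-positive cells are OPCs, negative cells without internodes are premyelinating, and cells with internodes are myelinating. I expect somewhat over half of labeled callosal cells to be myelinating by day 30. Before comparing fates or lengths, I will check that both genotypes have the same labeled fraction of OPCs.

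The modeler also needs to know that green does not mean deleted. I will record from Rivers OPCs, divide their mean current reduction by the mean reduction in Kang OPCs, and multiply by 0.9 to estimate the deleted fraction. If that is near half, my measurements could understate the effect.

Finally, I will check cell production in Kang mice without Tau-mGFP, giving 0.2 mg/mL EdU in drinking water from day 7 for about 24 days. After confirming that almost all OPCs took it up, I will compare EdU-positive, CC1-positive densities. These mice will also supply OPC density and survival, although they cannot verify sheath lengths.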